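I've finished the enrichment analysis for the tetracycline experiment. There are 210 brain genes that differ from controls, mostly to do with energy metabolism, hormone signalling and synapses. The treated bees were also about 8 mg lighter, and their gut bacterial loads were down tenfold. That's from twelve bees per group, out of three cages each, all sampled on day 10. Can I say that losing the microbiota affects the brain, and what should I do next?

Not yet. You can say that tetracycline treatment was accompanied by lower gut bacterial loads, lower body mass and altered brain gene expression. Tetracycline also inhibits mitochondrial translation, and lighter bees may have eaten less, so either could produce your energy metabolism signal without involving the microbiota. Some caged honeybees also become forager-like by day 10, so a chance excess in your treated cages could explain both the weight and expression differences.

First, check that the analysis treats your replication as three cages per group. Sum counts by cage, rerun it, and see whether the main fold changes and pathways hold, using only genes expressed in the brain as the enrichment background. If you froze the bodies, classify each by cuticular hydrocarbons against hive nurses and foragers. Report results with and without adjusting for state, since treatment could itself shift maturation. Otherwise, check your list against known nurse and forager genes.

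Next, I'd remove the microbiota without the drug. Let late pupae emerge under sterile conditions, then feed half fresh nurse gut homogenate and half a sterilised version. Aim for six or more cages per group across three colonies, and sample on day 10 again, checking hydrocarbons and hypopharyngeal gland size before sequencing. Record food intake, weigh bees without their guts, and confirm colonisation by 16S qPCR. If the same genes shift in the same direction in the uncolonised bees, you have a good causal case, although the effect could still act through nutrition.

If sterile rearing isn't practical, recolonise treated bees after a few days of washout and compare them with treated bees left uninoculated and untreated controls. Recovery only after recolonisation would implicate the microbiota.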